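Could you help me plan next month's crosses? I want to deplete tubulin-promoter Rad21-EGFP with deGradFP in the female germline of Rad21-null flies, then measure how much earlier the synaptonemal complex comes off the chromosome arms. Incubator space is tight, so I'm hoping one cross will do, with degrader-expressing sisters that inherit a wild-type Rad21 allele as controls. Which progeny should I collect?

Above all, collect females with your experimental Rad21 genotype but no degrader expression, because they are your baseline. Expect the sisters you proposed to show roughly half the full shift, since a wild-type allele gives incomplete protection during degradation, even though null/+ flies are normal. Keep them as a partial-loss class. Not every lab sees the same thing, so check them against their own uninduced counterparts. You also need null/+ females and females expressing deGradFP without Rad21-EGFP, to test dosage and toxicity. Make room for the extra crosses, and time them for a shared dissection.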